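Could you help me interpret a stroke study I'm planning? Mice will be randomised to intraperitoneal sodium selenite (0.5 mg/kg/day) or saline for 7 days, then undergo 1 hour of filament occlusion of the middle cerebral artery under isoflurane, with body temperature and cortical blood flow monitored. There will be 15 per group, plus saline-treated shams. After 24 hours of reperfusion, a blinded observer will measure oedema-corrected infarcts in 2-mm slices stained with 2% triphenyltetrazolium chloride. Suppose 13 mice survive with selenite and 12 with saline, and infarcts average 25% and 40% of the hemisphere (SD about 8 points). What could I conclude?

Let's start with the size of the effect. We have a gap of 15 percentage points, and with an SD of 8 in groups of 13 and 12, its standard error is about 3.2. That gives us a 95% confidence interval of roughly 8 to 22 points, so chance is a poor explanation.

Next we should ask whether selenite, which has a fairly narrow safety margin, is doing harm that distorts the comparison. Our dose supplies about 0.23 mg/kg of selenium a day, while acutely lethal doses in mice are roughly ten times higher. Injury to brain cells would also tend to enlarge infarcts. To fake protection, toxicity would have to remove the mice destined for the worst strokes, yet we lose only two with selenite and three with saline. Suppose we give both missing selenite mice enormous infarcts of 70%, and the missing saline mice merely average ones. We still get 31% against 40%, so selective death cannot reasonably account for the gap.

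Could selenite instead cool the mice or make the occlusion less severe? A couple of degrees of sustained cooling could matter, but selenite hypothermia is mainly a feature of considerably higher doses. We are also monitoring temperature and cortical flow, so we can see whether the groups received comparable insults.

With those records similar, we can conclude that seven days of selenite pretreatment reduces infarct size at 24 hours in this model, from 40% to 25% of the hemisphere, a relative reduction of about 38%. Survival of 13 versus 12 shows no detectable difference. The finding concerns early tissue protection from pretreatment, and we would need further experiments to establish the mechanism, lasting functional benefit or efficacy when given after a stroke.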